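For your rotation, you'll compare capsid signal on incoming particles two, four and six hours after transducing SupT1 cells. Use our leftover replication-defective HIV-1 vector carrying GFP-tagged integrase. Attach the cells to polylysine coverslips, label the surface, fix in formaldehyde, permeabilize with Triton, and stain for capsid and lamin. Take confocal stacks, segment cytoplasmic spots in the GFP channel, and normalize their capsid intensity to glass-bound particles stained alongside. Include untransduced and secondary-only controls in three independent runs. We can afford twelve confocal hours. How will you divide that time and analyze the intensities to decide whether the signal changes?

Twelve hours gives me four per run. At roughly three minutes per stack, with several cells per field, I can probably collect hundreds of spots per time point, so total counts should be adequate. Glass-bound particles cover staining and laser variation, and the two negative controls cover autofluorescence and nonspecific secondary binding.

What may be scarce is particles that have actually reached the cytosol. I haven't been told the envelope, but a leftover vector probably carries VSV-G and enters through endosomes. Unfused virions there would be GFP-positive, lie inside the surface outline, and stain for their full capsid content after Triton. Fusion releases the capsid protein that was never part of the core, so a shifting mixture of trapped and fused particles could resemble uncoating, or a large trapped pool could hide it. More imaging would only make that ambiguous average more precise. Continued uptake is another risk, because with vector left in the medium, a six-hour sample includes particles that arrived minutes ago.

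I'll therefore wash off the inoculum after one hour, and keep a fixable membrane probe such as mCLING present from transduction onward as my surface label, so that endosomes are marked too. I'm unsure how well it will survive Triton, so the first confocal hour goes to establishing that, with saponin as the fallback. Each run then gets three hours and forty minutes, comprising fifty minutes per time point and seventy for setup, glass-bound particles and controls. Using fixed settings and coded files, I'll select GFP spots outside the lamin boundary that lack membrane signal, subtract local background, and divide capsid intensity by the matching glass median, keeping capsid-negative spots. With runs as my three replicates, I'll report median ratios to two hours with confidence intervals, and call a change only if all runs agree in direction and the interval excludes one.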